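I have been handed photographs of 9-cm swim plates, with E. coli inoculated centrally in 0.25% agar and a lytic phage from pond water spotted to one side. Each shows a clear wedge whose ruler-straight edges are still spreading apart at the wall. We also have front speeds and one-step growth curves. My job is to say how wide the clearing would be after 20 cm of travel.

Extending those edges is tempting, but the wedge may be temporary. Killed cells leave attractant uneaten, so both flanks sense a gradient pointing into the gap. They can turn inward and rejoin, leaving a narrow infection that travels with the front. That could take around 15 cm, more than our dishes allow.

So I need a 24-cm plate. I will passage leading-edge cells until their speed settles, inoculate near a corner, spot phage 2 cm ahead at several doses, and overlay mineral oil. I will image for 48 hours and subtract consecutive frames to distinguish the front from later lysis. I can report a steady width only once the gap at the front plateaus and the infection matches the front's speed.

Any supporting simulation needs separate nutrient and attractant fields, plus about 1/CV² sequential infection stages, where CV is the latent period's coefficient of variation. A merged field or a single exponential stage could simply hand my wedge back to me. Whether this particular phage keeps up is for the large plate to show.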